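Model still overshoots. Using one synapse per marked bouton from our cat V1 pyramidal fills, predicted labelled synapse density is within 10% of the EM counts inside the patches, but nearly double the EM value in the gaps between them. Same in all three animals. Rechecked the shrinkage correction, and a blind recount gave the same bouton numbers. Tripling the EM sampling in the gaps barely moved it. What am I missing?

My best bet is that one synapse per bouton holds in the patches but fails in the gaps. In superficial pyramidal cells of cat V1, almost every bouton in a cluster forms a synapse, but only about half the swellings on the straight segments linking clusters do. The rest contain mitochondria but no vesicles. A blind recount would reproduce the error because it uses the same criteria, and more EM density sampling wouldn't test what each marked swelling is.

Count the two compartments separately and rerun with about 1 synapse per swelling in clusters and 0.55 on linking segments. That second factor is rough, so try 0.4 to 0.7. It probably depends on how small a swelling you mark, and may differ for deep-layer cells, kittens or your label.

The direct test is correlated light and serial EM. Mark boutons as usual, then follow about 50 from gaps and 50 from patches through their full extent, spread across the three cats. Score each as making zero, one or several synapses, and include the intervening shaft. That is enough to distinguish 0.5 synapses per bouton from one. Photograph nearby blood vessels before resectioning, as they make relocation much easier.

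The outcome tells you what to fix:

- If many gap swellings lack vesicle clusters and synaptic specialisations, use your own measured conversion factors for patches and gaps. Record swelling diameter relative to the shaft and whether it sits on a trunk or side branch, since either may give you a single rule for both compartments.
- If they make synapses that are small or obscured by reaction product, your EM survey may be missing them. Recount with a physical disector, using adjacent sections to confirm label and synaptic identity.
- If they make clear synapses at about one each, check how the compartments are matched. EM samples from gap centres will fall below a prediction that includes the richer patch margins. Recalculate the prediction for the exact locations and layers sampled.

That last check needs no new tissue, so run it while preparing the blocks. If you can't relocate individual boutons, follow randomly chosen labelled axons through serial sections and compare synapses per micrometre with your marked boutons per micrometre. Avoid fitting the gap factor to your existing EM densities, since you'd lose your independent test of the model.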